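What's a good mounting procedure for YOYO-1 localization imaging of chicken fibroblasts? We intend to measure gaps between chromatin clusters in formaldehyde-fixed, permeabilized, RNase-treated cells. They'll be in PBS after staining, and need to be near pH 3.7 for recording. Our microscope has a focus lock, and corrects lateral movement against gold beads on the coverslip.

Best answer: Most people would ask about drift, but your lock and beads cover that. Think instead about moving a specimen into quite different conditions before measuring it. Being fixed doesn't make its dimensions permanent, and a quick transfer may alter them more than a gentle one.

Here that means the acid. Sudden exposure to pH 3.6 shrinks formaldehyde-fixed human nuclei by about 40% in volume within ten minutes, even with hardly any salt present. This is unexplained and rests on limited data. If chicken nuclei follow suit, your gaps will probably read short.

Let an enzyme lower the pH over hours, which in human cells means far less distortion and better localizations. Seal the coverslip in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Leave it for three to five hours, until a companion sample approaches pH 3.7. Verify the method in your cells by comparing confocal volumes of the same nuclei at the start and end.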